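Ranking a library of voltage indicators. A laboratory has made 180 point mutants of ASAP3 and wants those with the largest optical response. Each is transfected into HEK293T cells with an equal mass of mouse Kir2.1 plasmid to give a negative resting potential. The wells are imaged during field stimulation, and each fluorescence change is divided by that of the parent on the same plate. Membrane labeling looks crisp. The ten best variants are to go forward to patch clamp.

This screen should be repeated with another channel before winners are chosen. Kir2.1 alters the indicator itself, roughly halving the ASAP3 response and moving its midpoint positive. Otherwise similar point mutants can lose anything from a sixth to two thirds, so the ranking may reflect resistance to Kir2.1. Dividing by the parent cannot cancel a variant-specific loss, and patching the winners cannot recover good variants already discarded.

Try Kir2.2 first. It interferes weakly, but its suitability for screening needs checking, so titrate its DNA against measured resting potential. Then qualify it as follows.

1. Clamp the parent and several variants from −120 to +80 mV, with and without the channel.
2. Normalize fluorescence to −120 mV and fit a Boltzmann curve to obtain each cell's midpoint.
3. Calculate ΔF = F(−120) − F(+80) and loss = 1 − ΔF(with channel)/ΔF(alone).

Accept the channel if losses are around a tenth or less, midpoints barely move and the variants keep their order. Then rescreen the entire library.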